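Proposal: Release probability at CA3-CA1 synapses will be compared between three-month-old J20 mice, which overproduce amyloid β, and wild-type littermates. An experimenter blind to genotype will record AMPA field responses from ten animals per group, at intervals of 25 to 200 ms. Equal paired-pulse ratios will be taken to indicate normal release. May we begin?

Review: Genetic background is the customary objection, but littermates answer it. The weaker point is that one number, shaped by two components, is credited to only one. If a condition shifts them in opposite directions, the number can stay put.

This ratio depends on receptors as well as terminals. Release can rise in J20 mice, lowering it, while prior desensitization of AMPA receptors by amyloid might raise it. Overactive terminals would then be classed as normal. That mechanism rests on unreplicated work with applied oligomers, and labs dispute whether desensitization usually depresses the ratio, so test it in these animals.

Before starting, amend the text to say that equal ratios do not exclude altered release. Add FM1-43 unloading as the principal measure, allowing for either direction, since amyloid's effect varies with dose and model. For corroboration, record both genotypes after at least 10 minutes in 100 µM cyclothiazide to block desensitization. Watch for population spikes, and establish the drug's own effect using time-matched slices without it.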